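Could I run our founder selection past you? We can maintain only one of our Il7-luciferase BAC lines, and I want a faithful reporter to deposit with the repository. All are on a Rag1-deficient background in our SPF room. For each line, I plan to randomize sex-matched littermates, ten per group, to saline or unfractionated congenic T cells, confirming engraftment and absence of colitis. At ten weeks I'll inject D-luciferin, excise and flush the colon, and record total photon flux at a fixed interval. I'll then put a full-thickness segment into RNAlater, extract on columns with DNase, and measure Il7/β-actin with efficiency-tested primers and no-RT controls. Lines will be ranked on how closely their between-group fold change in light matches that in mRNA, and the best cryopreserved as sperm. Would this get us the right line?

Your ranking assumes that a faithful reporter will give the same fold change in light as in normalized mRNA, so I checked what each step does to those two numbers. Flushing removes absorbing and luminescent gut contents, a fixed interval limits variation in luciferin kinetics, and DNase with no-RT controls handles genomic DNA. Excision changes oxygen and ATP supply, but should affect both groups similarly. Excluding colitis removes the most obvious tissue distortion.

The T cells are harder to dismiss, because they can change the colon's composition as well as Il7 transcription. They add their own β-actin RNA, and by consuming IL-7 and releasing cytokines they can alter epithelial turnover, crypt depth and the number of IL-7-producing cells, although findings on these changes vary from lab to lab. None of that requires colitis. Total flux sums output over the whole organ, whereas Il7/β-actin measures abundance relative to all the cells in one full-thickness segment.

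As a rough illustration, suppose reconstitution halves the epithelial mass without changing expression per cell. A perfect reporter could lose about half its light, while Il7/β-actin falls much less because the numerator and denominator shrink together. A line whose integration site blunts the response, or adds constant ectopic light, could then match the mRNA better and win. Every line faces the same treatment, but the bias does not cancel, because you are selecting for closeness to a distorted target. Sperm freezing adds little concern for an integrated BAC, though it would preserve that mistake.

I would keep the animal experiment but make two changes before choosing. First, rank lines on agreement between luciferase mRNA and endogenous Il7 mRNA in the same RNA samples, where tissue mass and the reference gene cancel, using light to confirm adequate brightness. Second, confirm in sections from the leading line that luciferase and Il7 occur in the same cells. I am confident the original measurements are not equivalent, though less sure the mismatch would be large enough to reorder your lines.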